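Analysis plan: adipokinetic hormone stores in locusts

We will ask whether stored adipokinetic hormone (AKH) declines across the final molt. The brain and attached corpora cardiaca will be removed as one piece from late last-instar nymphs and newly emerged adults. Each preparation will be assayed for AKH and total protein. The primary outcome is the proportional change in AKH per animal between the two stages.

Every preparation will be scored for intact glandular lobes of the corpora cardiaca before extraction. These small lobes hold nearly all the AKH, so leaving them behind could resemble almost total depletion. More frequent damage at one stage would make that error systematic. Total protein comes mostly from the brain and will not serve as a recovery control, which must share the hormone's location.

Exclusions will rest on anatomy alone and be tabulated by stage. Immunolabeling will confirm the distribution of AKH and, in separate specimens, show whether its cells remain present but emptied.

We do not know whether damage differs between these stages, and the scores will tell us. To size its effect, we will compare complete and deliberately trimmed nymphal preparations.

Depletion will be calculated as 1 − (adult content / nymphal content), using intact preparations collected immediately either side of ecdysis. Any claim of release will require closely timed hemolymph measurements, checked by HPLC co-elution with synthetic AKH. Where completeness is uncertain, we will give recovered amounts, name tissue loss as a possible explanation, and omit percentages.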